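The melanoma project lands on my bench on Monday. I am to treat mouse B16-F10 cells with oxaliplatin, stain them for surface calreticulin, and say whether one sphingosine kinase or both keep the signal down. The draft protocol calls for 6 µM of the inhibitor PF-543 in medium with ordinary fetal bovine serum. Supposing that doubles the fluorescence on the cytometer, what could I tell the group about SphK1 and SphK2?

I could say only that the compound enhances the response, because 6 µM reaches both enzymes. Singling out SphK1 takes a nanomolar dose. In human DLD-1 colorectal cancer cells kept in lipid-stripped serum, 100 nM adds roughly 40% to the calreticulin induced by ABT-263 and AZD-5991, most likely via SphK1 alone. That doesn't tell me how melanoma cells on oxaliplatin behave, or whether stripping matters. But if they respond similarly, the draft would hide that one enzyme is enough.

So I need 5% ordinary and 5% stripped serum from the same lot, with oxaliplatin tuned to comparable, submaximal signals. Each medium gets vehicle, 100 nM and 5 µM PF-543, with and without oxaliplatin, for 20–24 hours. My readout is combination divided by oxaliplatin alone, within each medium.

I'll continue wherever 100 nM works, preferring ordinary serum. Two negatives would send me to the 5 µM control and a check of SphK1 inhibition. Finally, I'll silence each kinase and report as the target the one whose loss copies the inhibitor and largely removes its further effect.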